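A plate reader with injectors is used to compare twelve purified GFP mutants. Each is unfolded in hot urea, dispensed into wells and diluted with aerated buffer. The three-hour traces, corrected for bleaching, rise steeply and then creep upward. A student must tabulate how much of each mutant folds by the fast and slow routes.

**Why not count the whole rise as folding?**

Immature protein can apparently refold and then mature, typically supplying 10–20% of GFP recovery near 0.02 min⁻¹.

**How should the student test this?**

Fit three rising exponentials with free rates. Separately denature each mutant with 5 mM dithionite, dilute into aerated, dithionite-free buffer, and fit one exponential. Compare this reoxidation rate with the slowest recovery rate.

**What follows if they match?**

Exclude the third amplitude, reporting A1/(A1 + A2) and A2/(A1 + A2). Maturation remains an inference, so check that removing oxygen suppresses the phase.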